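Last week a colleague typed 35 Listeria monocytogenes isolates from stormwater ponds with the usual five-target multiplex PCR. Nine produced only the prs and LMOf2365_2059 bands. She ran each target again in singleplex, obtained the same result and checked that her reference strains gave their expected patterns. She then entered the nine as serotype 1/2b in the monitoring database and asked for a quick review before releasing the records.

Her bench work is sound, but the nine entries are premature. That band pair also occurs in a 4b clone without LMOf2365_1900 and in 1/2a strains that lost lmo0737 and picked up LMOf2365_2059, and both are found in surface water. Singleplex reactions and controls cannot reveal this, since the bands are accurate. She should relabel the records "PCR profile IIb, serotype unconfirmed," then either cluster their core genomes with references of known serotype or test live cultures with full O and H antisera. The serotype should come from that result.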